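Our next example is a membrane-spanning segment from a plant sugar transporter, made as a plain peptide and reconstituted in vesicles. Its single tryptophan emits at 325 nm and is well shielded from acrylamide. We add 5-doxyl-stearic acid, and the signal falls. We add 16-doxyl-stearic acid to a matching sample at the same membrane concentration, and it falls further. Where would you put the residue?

Put it among the lipid tails, just as the stronger quencher suggests. You would hesitate if a lipid-tagged peptide responded only to 16-doxyl, since that label can probably swing up and meet a tryptophan at the surface. Here, though, the peptide itself crosses the membrane, and both labels reach the residue. The blue emission and shielding tell the same story. So plot unquenched over quenched intensity against each probe's concentration, compare the slopes, and assign the residue to the approximate region of the steeper one. Here that is the inner core.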